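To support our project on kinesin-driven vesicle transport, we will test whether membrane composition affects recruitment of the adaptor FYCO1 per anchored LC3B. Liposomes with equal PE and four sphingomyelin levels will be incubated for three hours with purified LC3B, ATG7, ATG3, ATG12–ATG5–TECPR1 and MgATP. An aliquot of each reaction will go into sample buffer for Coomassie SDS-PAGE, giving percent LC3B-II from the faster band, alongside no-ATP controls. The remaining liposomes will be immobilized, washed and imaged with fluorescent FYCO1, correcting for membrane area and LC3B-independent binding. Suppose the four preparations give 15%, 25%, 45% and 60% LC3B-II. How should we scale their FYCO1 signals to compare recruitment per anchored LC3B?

The obvious calculation divides each background-corrected FYCO1 signal per membrane area by its LC3B-II fraction. With equal LC3B and lipid inputs, this means multiplying the four signals by 1, 0.60, 0.33 and 0.25. It is valid only if the faster band measures anchored protein and FYCO1 binding is proportional to the amount anchored.

The gel samples the whole reaction, whereas imaging samples washed liposomes. Faster migration normally indicates lipidation, but it does not prove membrane attachment. Any soluble, ATP-dependent side product migrating there, possibly adenylated LC3B, would escape the no-ATP control. Whether such a species accumulates here is uncertain, but measuring LC3B on recovered liposomes would remove the ambiguity. Unequal liposome capture and direct FYCO1 binding to lipid are already covered by the area and background corrections.

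Proportionality is the more serious problem. TECPR1 recognizes sphingomyelin, so changing that lipid changes the amount of LC3B conjugated, and the preparations differ in both composition and nominal LC3B density, the latter by fourfold. FYCO1 is a coiled-coil dimer with an LC3-binding motif on each chain, as well as lipid-binding FYVE domains. At higher density it can engage two LC3B molecules or rebind more readily, raising the signal per LC3B without any direct effect of sphingomyelin. Crowding or depletion of FYCO1 could lower it instead. Subtracting LC3B-independent binding corrects neither effect, and with only one density per composition, no scaling factor can separate density from composition.

Dividing by these percentages therefore carries a real risk of creating or hiding a composition effect. The comparison should instead be made at matched LC3B density. For each composition, titrate the LC3B input to obtain a few overlapping densities, float the liposomes, and measure LC3B-II per unit lipid in the recovered material against protein standards. Then image those same preparations and plot corrected FYCO1 signal against anchored LC3B density. Separation between the curves where their densities overlap indicates a composition effect, while a single shared curve indicates that density explains the differences.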